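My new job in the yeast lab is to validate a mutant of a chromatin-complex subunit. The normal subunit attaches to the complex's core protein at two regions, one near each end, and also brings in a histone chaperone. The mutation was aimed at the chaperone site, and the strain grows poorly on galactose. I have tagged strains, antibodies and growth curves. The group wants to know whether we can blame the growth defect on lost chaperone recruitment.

Most people would first pull down the mutant and look for intact core protein. I could get that band with one of the two attachments broken, so I need to see each unaided.

I will express tagged core proteins missing one binding region at a time, plus the intact version, and compare their recovery by the same wild-type and mutant subunits used for the growth curves. If both attachments hold and the chaperone is lost, our explanation is supported. If only wild type recovers one deletion, poor growth could reflect that lost attachment, the lost chaperone or both.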